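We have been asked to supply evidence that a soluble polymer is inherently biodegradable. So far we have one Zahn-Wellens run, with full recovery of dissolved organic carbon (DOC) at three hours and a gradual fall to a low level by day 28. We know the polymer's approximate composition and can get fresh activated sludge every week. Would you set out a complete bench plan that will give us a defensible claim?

The essential addition is oxygen uptake, measured in the same bottles as DOC. Your early recovery excludes only rapid sorption of the parent polymer. Fragments formed afterwards can bind to sludge or glass and inflate apparent degradation. Until you have oxygen data, report DOC removal and state that biodegradation was not distinguished from sorption and may be substantially lower.

1. Aerate fresh sludge overnight and wash it. Suspend it in mineral medium at 100–500 mg/L, giving 2.5–4 mg solids per mg test carbon.
2. Prepare replicate sealed bottles with pressure sensors and sodium hydroxide CO₂ traps. Include blanks, a biodegradable reference, and toxicity controls containing both reference and polymer.
3. Size the headspace to supply the dose's entire oxygen demand plus roughly 1–1.3 mg O₂ per mg solids. Confirm that allowance against your blanks.
4. Incubate for 28 days in darkness at a constant 22–25 °C. Measure initial and final DOC in this same set.
5. Calculate grams of oxygen consumed as 32ΔPV/(8.314T), where ΔP is the pressure drop in pascals, V is headspace in cubic metres and T is in kelvin.
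6. Calculate percentage biodegradation as 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose. If the formula is uncertain, substitute measured chemical oxygen demand.
7. Confirm that the reference reaches 60% within 14 days, blanks consume at most 150 mg O₂/L, replicate relative standard deviation is at most 20%, and final pH is 6.0–8.5. Reduce loading if blanks run high.
8. Compare the readouts and conclude from oxygen. Biomass formation normally leaves it about 10–20 points below DOC removal. A much larger gap, with oxygen below 60%, suggests removal without mineralization and calls for monomer tests and residue analysis.

Evidence on how often this happens is limited, so your own comparison must decide. State that the modified test is not standardized and cannot show that every constituent degrades.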